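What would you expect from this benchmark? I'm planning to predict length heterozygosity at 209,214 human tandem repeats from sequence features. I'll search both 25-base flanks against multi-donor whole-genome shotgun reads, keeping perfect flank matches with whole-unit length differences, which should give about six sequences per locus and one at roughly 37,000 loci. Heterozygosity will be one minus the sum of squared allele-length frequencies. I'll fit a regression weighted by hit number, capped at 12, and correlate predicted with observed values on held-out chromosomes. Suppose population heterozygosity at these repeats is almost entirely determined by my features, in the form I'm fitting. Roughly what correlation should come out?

One minus the sum of squared allele frequencies was designed for population samples containing dozens or hundreds of independently sampled chromosomes. It relies on sample frequencies being close to the true ones. Here there are about six reads per locus, some potentially from the same donor chromosome.

The first consequence is a bias that varies with depth. With n independent reads, the expected estimate is the true heterozygosity multiplied by (1 − 1/n). Six reads recover five-sixths, two recover half, and one always gives zero. About 18% of loci will therefore score zero however variable they are. Uniform shrinkage would leave correlation untouched, but this uneven shrinkage adds scatter.

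The second is sampling noise. A locus with allele frequencies of 0.9 and 0.1 has a heterozygosity of 0.18, yet six reads show only one allele about 53% of the time. Its sampling standard deviation is roughly 0.17, which would be negligible only if true differences between loci were several times larger.

As a rough illustration, suppose true heterozygosity averages 0.2 with a standard deviation of 0.22. After shrinkage, the predictable variance is about 0.02, while uneven depth adds about 0.01 and sampling adds 0.015 to 0.02. A perfect predictor then correlates with the observations at the square root of 0.02 divided by 0.045 to 0.05, or about 0.65. If the mean and standard deviation are both 0.1, that falls to around 0.4. Weighting and the large number of loci make the fitted coefficients precise, but cannot remove noise from the held-out values.

The correlation should thus be roughly 0.6, plausibly 0.4 to 0.7 depending on the true spread, even with an essentially correct model. The benchmark should be judged against a ceiling simulated at the actual read depths, or repeated on deeply genotyped loci. Dropping single-read loci and multiplying by n/(n − 1) addresses the bias, but leaves the sampling noise.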